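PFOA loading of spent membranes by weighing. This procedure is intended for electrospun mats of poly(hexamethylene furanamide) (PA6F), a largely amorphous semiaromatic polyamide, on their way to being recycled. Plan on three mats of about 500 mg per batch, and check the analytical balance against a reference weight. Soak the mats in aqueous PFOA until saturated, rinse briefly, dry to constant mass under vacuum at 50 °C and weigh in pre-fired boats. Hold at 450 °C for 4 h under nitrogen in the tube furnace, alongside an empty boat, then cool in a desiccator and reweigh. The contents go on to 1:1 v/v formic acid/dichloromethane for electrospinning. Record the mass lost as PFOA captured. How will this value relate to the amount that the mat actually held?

The value will greatly overestimate the PFOA held, because much of the mass lost will be the membrane itself.

Weighing by difference works only if PFOA leaves while the polymer stays intact. PFOA boils at about 190 °C and will certainly be removed, but polyamides of this kind decompose at roughly 350–450 °C, even during a brief temperature ramp. Nitrogen prevents oxidation but does not stop thermal chain scission, so four hours at 450 °C will pyrolyse most of the PA6F. As a rough illustration, a 500 mg mat carrying 50 mg of PFOA could lose 400 mg or more. The empty boat corrects only for changes in the boat, and three mats may agree closely because they share the same error. The residue will be char, which will not dissolve in formic acid/dichloromethane to give a spinnable solution, so the recycling also fails.

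Omit the furnace step. Determine loading from the fall in PFOA concentration in the soaking solution by LC-MS/MS, accounting for the rinse and using a vessel without a mat to correct for wall losses. If uptake amounts to several milligrams or more, the gain in dry mass after soaking provides a cross-check against a mat soaked in water alone. To strip mats for recycling, extract with methanol, confirm recovery by analysing the extracts, and dry under vacuum at 50 °C before redissolving. Collect all extracts as PFAS waste.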